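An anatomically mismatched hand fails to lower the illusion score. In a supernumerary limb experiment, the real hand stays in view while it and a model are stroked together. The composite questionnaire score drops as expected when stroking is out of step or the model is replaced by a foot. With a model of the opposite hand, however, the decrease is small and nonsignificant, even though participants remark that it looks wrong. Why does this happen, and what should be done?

Most likely, the composite is hiding a drop in ownership. An opposite hand still has fingers being stroked in time, so with the real hand in view, people can feel touch on both about as strongly as with a matching model, while owning the model less. Averaging in those touch items dilutes the effect. Asynchrony and a foot can disrupt both experiences, giving larger drops.

I would check these possibilities in order:

1. The score mixes different experiences. Plot the paired differences separately for ownership, extra-hand and touch items, then test each person's ownership difference minus their touch difference against zero. If ownership falls more, use separate subscales, treating this reanalysis as exploratory. Touch may still fall slightly, so calling it unchanged requires an equivalence test.
2. The study is too small for a subtler contrast. If the confidence interval includes a worthwhile decrease, you have not shown that laterality is irrelevant. About 34 participants gives 80% power for a standardised paired difference of 0.5.
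3. The mismatch is too weak or inconsistently delivered. Keep the thumb clearly visible, match the models in appearance and distance, and stroke the same anatomical finger with a fixed rhythm.
4. The ratings reflect expectations or carryover. Look for raised control items and order effects, then counterbalance and use neutral instructions.

For the next run, cross hand laterality with synchrony and preregister ownership items alone as the primary outcome. Include a side-neutral item, since people may reject "two right hands" on wording alone. Add skin conductance responses to threat, allowing roughly 50 participants for this noisier measure. Ask separately whether the hand looks wrong, since noticing a mismatch need not abolish ownership. If ownership still survives with a narrow interval, report that tolerance and use the foot or a hand rotated 180 degrees as your anatomical control.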